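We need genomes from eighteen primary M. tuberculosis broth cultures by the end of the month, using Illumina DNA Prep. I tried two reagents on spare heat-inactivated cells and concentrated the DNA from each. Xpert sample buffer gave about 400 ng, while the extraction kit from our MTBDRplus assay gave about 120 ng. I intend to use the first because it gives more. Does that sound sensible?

Choose the MTBDRplus extraction kit, GenoLyse. Xpert buffer extracts can fail library preparation however high their yield. Although GenoLyse is alkaline and might be expected to leave strands unfit for tagmentation, it can rival CTAB once purified.

Precipitate its lysate with sodium acetate and ethanol, dissolve the pellet in water, and clean with an equal volume of AMPure XP beads. Check that a roughly 600 bp mycobacterial target amplifies, which helps expose unusable extracts. The evidence is still sparse, so confirm library concentration, fragment size, mapping and depth on a few cultures first.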